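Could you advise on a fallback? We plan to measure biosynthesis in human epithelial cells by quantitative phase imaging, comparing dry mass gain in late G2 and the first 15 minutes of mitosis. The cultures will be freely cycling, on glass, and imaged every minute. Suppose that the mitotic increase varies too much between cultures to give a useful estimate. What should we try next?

Most people would blame uneven synchronisation, but you aren't synchronising. I would ask instead what your total contains. When a measurement takes in more than its target, the target reads high, and repetition won't cure that. Calipers on a small mouse cheek tumor include muscle, however often you apply them.

Your dry mass includes small solutes as well as macromolecules. Animal cells swell early in mitosis, probably gaining solutes, so you could be overestimating biosynthesis by differing amounts. The evidence comes from weighing lymphoblasts, so for your cells this is only a suspicion.

Test it before collecting more movies, and even if protein synthesis also rises, since swelling can still supply the extra gain. Image with vehicle or EIPA, a sodium–proton exchange inhibitor, starting at 10 µM one to four hours before mitosis. Check that it suppresses swelling and spares G2 growth. Measure translation in both conditions with ten-minute O-propargyl-puromycin pulses. If the excess disappears and translation holds, report it as swelling-associated. If translation falls too, you cannot separate them.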